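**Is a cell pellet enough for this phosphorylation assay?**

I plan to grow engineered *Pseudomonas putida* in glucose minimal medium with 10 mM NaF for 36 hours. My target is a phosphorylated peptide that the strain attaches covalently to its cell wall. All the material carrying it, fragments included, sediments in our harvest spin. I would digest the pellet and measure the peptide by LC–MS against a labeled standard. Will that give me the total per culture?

**Best answer**

Keeping the pellet and pouring off the medium is the standard harvest, and its weakness is that anything dissolved outside the cells goes uncounted. That matters a great deal when fluoride-fed *P. putida* makes the soluble sugar phosphate 5′-FDRP. Despite its charge, that compound ends up mostly in the medium, with hardly any in cell extracts, so people measuring it need both fractions over time.

Your peptide, however, is covalently attached to material that sediments completely. You should still expect membrane damage after a day at your fluoride dose, even if growth looks fine, but a wall-bound peptide comes down whether its cell is intact or broken. Since your spin collects the fragments too, there is no product left in the supernatant to find.

Spin a known volume, add the labeled standard to the pellet, and check that digestion is complete, as you would for any peptide assay. Then scale the amount to the whole culture. Go ahead with the pellet alone and discard the medium.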